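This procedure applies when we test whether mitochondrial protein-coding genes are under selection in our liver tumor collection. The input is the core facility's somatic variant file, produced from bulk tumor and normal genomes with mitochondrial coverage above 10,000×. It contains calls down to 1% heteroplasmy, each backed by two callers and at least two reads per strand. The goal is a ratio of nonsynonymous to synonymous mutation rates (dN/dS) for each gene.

1. Start from calls above 5% in tumor and below 1% in normal. The facility's depth and filters can leave systematic errors at lower fractions. These errors have never undergone selection, so using the whole file can mask or mimic it.

2. Remove positions 513–525 and 3105–3109, which are error-prone.

3. Draw a histogram of all read fractions. Several calls per tumor, bunched near 1%, suggest overcounting.

4. Compare strand-specific spectra at 1–2%, 2–3% and 3–5% with the starting set, because real mutations should look alike throughout. Expect heavy-strand C>T and light-strand T>C outside the control region. Extra T>G is the main warning, but evidence across workflows is thin, so check other transversions too.

5. Estimate each bin's minimum artifact share as (p − r)/(1 − r), where p and r are the suspect substitution's proportions in the bin and starting set. Deleting only T>G is no remedy, since other errors may remain.

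6. Calculate dN/dS at 5% unless all added bins pass step 4. Record the threshold, because the conclusion applies only to mutations above it.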